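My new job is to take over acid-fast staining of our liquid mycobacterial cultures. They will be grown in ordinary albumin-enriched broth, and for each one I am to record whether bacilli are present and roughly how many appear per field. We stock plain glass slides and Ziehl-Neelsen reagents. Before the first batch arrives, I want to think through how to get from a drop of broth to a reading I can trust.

My instinct is to dry, heat and stain, but with broth that gives undercounts and calls about a third of positive cultures negative. A UV-C exposure after heating makes such misses rare and leaves many more bacilli in view. It also converts the albumin to a film that lasts through staining, which heat does badly.

I will air-dry a drop spread 1 cm wide, give it 2 hours at 65°C and irradiate it face up with no cover. I can begin with 10 minutes at about 3.5 mW/cm² in a crosslinker, or 4 hours or more beneath a cabinet's germicidal lamp. Those settings fix medium without cells, so my counts may call for adjusting them.

To find out, I will compare 100 fields on exposed and paper-masked smears of one positive broth, with uninoculated medium as a blank. Two bare slides would send me back to the dose and the albumin. Haze is normal, and fixed cells could still be alive.

UV-C goes between the warmer and the stain for every batch.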